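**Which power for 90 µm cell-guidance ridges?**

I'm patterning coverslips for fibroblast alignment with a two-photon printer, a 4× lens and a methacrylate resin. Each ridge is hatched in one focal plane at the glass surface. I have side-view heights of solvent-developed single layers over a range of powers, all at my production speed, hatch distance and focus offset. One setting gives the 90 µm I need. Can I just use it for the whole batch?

**Best answer**

Yes, use that setting.

Single-layer heights become misleading when people use them to decide how far apart to stack layers in a tall part. At low magnification, layers can overlap on paper and still distort or separate in the developer, possibly because they meet only at weakly cured edges. For such parts, the vertical step has to come from developed multilayer blocks.

Your ridges are each written in one plane, directly on the glass. They contain no joints between layers, and your calibration measured the very kind of object you intend to make. A series of stacked blocks would add nothing.

Keep the resin, coverslip treatment, speed, hatch distance and development the same as in the calibration. Locate the glass surface on every coverslip and apply the same focus offset, since that determines how much of the voxel sits in the resin. Make sure your power is comfortably above the level at which ridges wash away. Then develop the first coverslip, confirm the height at its centre and edges, and print the rest.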